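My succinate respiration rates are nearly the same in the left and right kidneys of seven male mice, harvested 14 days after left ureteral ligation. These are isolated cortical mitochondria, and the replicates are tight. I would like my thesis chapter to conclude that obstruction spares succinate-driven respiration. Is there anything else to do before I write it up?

Matching rates arise either when neither kidney changes or when both do. The unligated kidney handles extra filtration and shares circulating signals, and by day 14 its succinate respiration can also fall substantially. Tight replicates cannot expose a loss common to both sides.

For now, write that you detected no difference between kidneys and cannot distinguish sparing from bilateral impairment. Then repeat the experiment with time-matched, sham-operated mice, assaying everything together at equal protein concentration. Compare each side with sham, giving confidence intervals. Ligated minus sham estimates the effect of obstruction.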